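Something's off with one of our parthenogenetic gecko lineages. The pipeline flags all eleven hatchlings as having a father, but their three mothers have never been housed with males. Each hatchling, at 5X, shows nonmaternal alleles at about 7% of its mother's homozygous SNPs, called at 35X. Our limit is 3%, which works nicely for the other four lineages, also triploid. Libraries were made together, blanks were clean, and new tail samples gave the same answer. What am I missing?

Most likely, you're missing this lineage's own error baseline. A uniform 7% across three mothers suggests a lineage-specific artefact, and some genotypes may mismatch their own DNA enough to mimic a father, even with matched ploidy, depth and library prep.

To see whether yours do, make two or three independent 5X libraries per mother and score them as hatchlings. About 7% means there's no evidence of a father. Downsampling her reads is quicker, but misses variation between libraries, so a clean score settles little.

Also check for fixable causes:

1. A divergent third genome copy may map poorly, so its alleles get dropped from maternal calls but counted in hatchlings. Look for the "paternal" alleles in her raw reads. Confirm triploid calling, and keep only sites with at least 25 maternal reads and none supporting another allele.
2. Duplications in this lineage may be mismapping. Mask sites with excess depth or clustered mismatches.
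3. The maternal files may belong to another lineage, so check their identity against fresh samples.

Should filtering fall short, set this lineage's limit from those maternal libraries, keeping 3% for the others.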